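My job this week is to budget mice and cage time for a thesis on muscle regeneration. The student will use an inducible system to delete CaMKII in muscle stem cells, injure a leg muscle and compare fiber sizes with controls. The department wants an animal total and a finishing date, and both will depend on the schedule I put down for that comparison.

Ordinarily I would cost tamoxifen, a wait and one injury, but that assumes waiting removes the protein. CaMKII can still be there in quiescent satellite cells three months on. I might be funding an experiment that undersells the gene, unless proliferation happens to dilute the kinase soon enough.

So my first expense is sorting. I need recombination and protein measured in fresh, uncultured cells from uninjured and once-regenerated legs of the same knockouts, plus controls. Bad deletion or purity gets fixed first.

If recombination is good and protein drops only after repair, I'll pay for a pilot of two injuries against one. That adds eight weeks between injuries, with collection 14 days after the second. It also adds a cohort for blots, fiber size and Pax7 counts before reinjury. Both arms need Cre-negative floxed littermates and Cre-only mice. I'll provisionally size groups for a 10–15% area deficit, which applies to young female gastrocnemius and may differ in ours.

I'll request the sorting animals now and reserve the extra time and mice conditionally.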